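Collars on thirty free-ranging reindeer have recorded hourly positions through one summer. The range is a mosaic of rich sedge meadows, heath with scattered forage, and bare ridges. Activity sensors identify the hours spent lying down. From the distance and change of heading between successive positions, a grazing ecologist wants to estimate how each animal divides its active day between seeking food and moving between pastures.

Suppose animal i spends fractions fᵢ searching tightly, bᵢ searching loosely and tᵢ travelling. Its total search is Sᵢ = fᵢ + bᵢ.

Loose search produces intermediate steps and turns. A pooled two-state hidden Markov model must divide these between its states, assigning some share qᵢ to transit. Ignoring other errors,

estimated search = Sᵢ − qᵢbᵢ.

For illustration, let q be one half. Two reindeer with S = 0.7, but b = 0.1 and 0.5, would score 0.65 and 0.45. Different search scales thus appear as different budgets. Since the loss depends on the animal, no common correction works, and bᵢ needs its own state.

Therefore, hold lying and unreliable hours as known states and fit pooled models with two and three movement states. Use gamma steps, zero-mean wrapped Cauchy angles and about 25 random starts. Label focused search, broad search and transit by increasing step length and persistence.

Map both results, since BIC favours extra states. Keep three if broad search is coherent and transit becomes fast and directed. Then check whether differences between animals persist in fᵢ + bᵢ. That sum remains putative foraging, because broad search may include slow travel.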